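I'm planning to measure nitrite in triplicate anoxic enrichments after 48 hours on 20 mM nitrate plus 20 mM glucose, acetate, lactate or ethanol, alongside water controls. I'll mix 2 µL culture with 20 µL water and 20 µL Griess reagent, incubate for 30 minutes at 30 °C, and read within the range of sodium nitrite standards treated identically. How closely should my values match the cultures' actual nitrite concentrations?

Your 2 µL sample ends up in 42 µL, a 21-fold dilution, so even an entirely unconsumed carbon source contributes only about 1 mM. I considered whether that carryover could change the colour between treatments. Glucose, acetate, lactate and ethanol do not absorb appreciably near 540 nm, and none should compete meaningfully for nitrite under these conditions. Acetate or lactate would have to buffer away the reagent's acidity, but the acid in ordinary Griess reagent is in vast excess. Residual nitrate does not react without a reduction step.

Cells could add some scattering, especially if glucose supports denser growth. A culture with an optical density of 0.5 would contribute roughly 0.02 per centimetre after dilution, compared with roughly 2 from 1 mM nitrite in the original sample. That matters only for low readings, roughly 0.1–0.2 mM and below, and a brief spin before sampling removes it.

The assay's range is the other consideration. Complete conversion could give 20 mM nitrite, whereas this format will probably be linear only to around 1 mM in the original sample. Your requirement to read within identically treated standards covers this, provided that you dilute strong samples before adding reagent, since diluting the developed colour cannot correct for exhausted reagent.

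I would expect your values to match the actual concentrations closely, to within roughly 5–10% when comfortably above the blank, with pipetting 2 µL as the main source of error and no meaningful bias between carbon sources. Assay promptly after sampling, and apply only any extra predilution factor, because standards added as 2 µL portions already account for the 21-fold dilution. The values will represent nitrite present at 48 hours, which is the balance of its production and consumption.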